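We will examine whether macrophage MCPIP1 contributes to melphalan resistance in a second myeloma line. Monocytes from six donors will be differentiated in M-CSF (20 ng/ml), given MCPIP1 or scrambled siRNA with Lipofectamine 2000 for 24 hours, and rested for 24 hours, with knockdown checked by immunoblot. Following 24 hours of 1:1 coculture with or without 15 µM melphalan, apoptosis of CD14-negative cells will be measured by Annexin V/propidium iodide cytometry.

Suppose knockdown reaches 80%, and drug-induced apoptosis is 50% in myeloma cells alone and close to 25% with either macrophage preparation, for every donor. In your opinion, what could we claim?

The macrophage meets the myeloma cells about 48 hours after transfection begins and stays with them until 72 hours. Lipid exposure and dying neighbours can induce MCPIP1, so it might recover during the assay. However, these cells barely divide, siRNA silencing normally lasts several days, and newly induced transcripts remain targets. The rest period and scrambled control also address transfection stress. Recovery sufficient to erase an effect in all six donors is unlikely, although the remaining 20% of protein could retain some function.

The myeloma cell takes up melphalan and acquires crosslinks during the first hours, then enters apoptosis later. It might then be engulfed and disappear from the CD14-negative gate. To turn 50% apoptosis into 25% by clearance alone, macrophages would have to remove about two thirds of the dying cells, many of which appear only late in the incubation. Some contribution is plausible, and absolute viable counts would measure it, but concealing a loss of protection would require knockdown to increase clearance by a matching amount in every donor.

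The supported claim is that macrophage coculture roughly halves measured melphalan-induced apoptosis in this line, and that 80% depletion of macrophage MCPIP1 does not detectably weaken that effect. This is an informative negative result at 15 µM, a 1:1 ratio and 24 hours. It gives no support for extending an MCPIP1-dependent mechanism to this line, while leaving the effect of complete loss untested.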